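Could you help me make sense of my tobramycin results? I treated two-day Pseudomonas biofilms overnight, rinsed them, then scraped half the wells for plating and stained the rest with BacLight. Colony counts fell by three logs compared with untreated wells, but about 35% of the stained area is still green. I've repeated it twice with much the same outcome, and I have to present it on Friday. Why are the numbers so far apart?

Your results are compatible, and the gap is expected with tobramycin. Plating measures the ability to form a colony, whereas BacLight measures whether membranes exclude propidium iodide. Tobramycin acts on ribosomes, so cells can be unable to recover yet remain intact enough to stain green.

Area is also a poor proxy for cell number. Your 35% describes only what remained after rinsing, while the colony counts are relative to untreated wells. Fully lysed and detached cells drop out of the image, and staining cannot reliably resolve 0.1% survival anyway.

Plating may also overstate the kill somewhat, through injured cells failing to grow, clumping or antibiotic carryover. If you still have the plates, incubate them for another day or two and look for late colonies. Next time, disperse the scrapings thoroughly and wash them before diluting. Disproportionately few colonies at the lowest dilution suggest carryover.

The most useful check before Friday is to kill a spare biofilm with 70% isopropanol and stain and analyse it identically. Substantial green would suggest insufficient propidium iodide or a thresholding problem. Cells emptied of nucleic acids may also stay green, as SYTO 9 can stain their rim while propidium iodide has nothing to bind. This is uncertain in Pseudomonas, so if you can later get super-resolution images, check the tobramycin-treated cells for hollow green rings and count those as damaged.

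Present the measurements separately, with colony counts as the main result. You could say, "Tobramycin reduced culturable cells by three logs, while 35% of the remaining stained area was negative for propidium iodide." Avoid calling the green cells viable but nonculturable, which would need further evidence.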